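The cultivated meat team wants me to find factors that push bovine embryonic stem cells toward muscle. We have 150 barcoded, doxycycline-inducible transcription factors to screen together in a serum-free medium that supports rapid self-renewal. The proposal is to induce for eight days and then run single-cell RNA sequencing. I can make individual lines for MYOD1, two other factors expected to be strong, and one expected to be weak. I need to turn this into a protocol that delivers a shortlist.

First I will run a timing pilot, and let it decide the harvest day. I'll grow the four individual lines in our own medium, with and without doxycycline. At 24 and 72 hours I'll count live cells and measure a few pluripotency and muscle markers, such as POU5F1, NANOG, MYOG and DES.

My concern comes from mouse embryonic stem cells in serum and LIF. There, many potent factors change the transcriptome within a day, but they often depress net growth and increase death as well. Some are barely detectable by day 3 or 5, when the pool gives fewer hits than on day 1. If differentiation itself imposes that handicap, the cells best at becoming muscle could be the ones I lose by day 8. I can't assume that bovine cells in another medium follow the same clock.

The rule will be simple. If markers have moved at 24 hours and the strong lines have dropped behind at 72, my main harvest goes on day 1. I would then add a second for slower muscle responses, with 72 hours as a sensible first try. If the pilot doesn't show both things, the main harvest stays late.

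For each harvest, I'll score factors by how far their cells' transcriptomes lie from control cells, then see which shifts point toward muscle. Every score gets its cell count beside it. A factor with only a handful of late cells cannot be called inactive, and any early hit that disappears stays on the shortlist for individual retesting.

The team also needs the change to last, which requires a separate test. I'll induce each shortlisted line for three days, remove doxycycline, and profile it on day 7 beside uninduced and continuously induced cultures.

I'll start making the four pilot lines this week and book the sequencing once their results are in.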